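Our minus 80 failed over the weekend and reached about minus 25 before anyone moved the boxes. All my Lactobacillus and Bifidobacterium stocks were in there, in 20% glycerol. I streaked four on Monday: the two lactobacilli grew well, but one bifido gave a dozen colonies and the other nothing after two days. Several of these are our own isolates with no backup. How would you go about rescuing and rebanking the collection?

Most of the collection should be recoverable, but rebank it all now, starting with the irreplaceable bifidobacteria. Keep the originals in a reliable minus 80 and sample them on dry ice, since 20% glycerol partly liquefies at minus 25 and further warming costs viability.

Two days is too early to give up on stressed bifidobacteria, so give Monday's plates five to seven days and check the anaerobic indicator. Meanwhile, put a generous scrape of each stock into pre-reduced MRS broth with 0.05% L-cysteine and onto matching agar, anaerobically at 37°C without selective agents. The lactobacilli can go on ordinary MRS.

For anything that stays blank, thaw the vial and put most of it into 10 to 20 mL of reduced broth, trying reinforced clostridial medium too, and wait a week. Old plates, pellets or cultures given to colleagues are your last resort.

Your dozen colonies are enough, so subculture them now. Check purity, confirm identity by MALDI-TOF or 16S sequencing, and pool several matching colonies to avoid banking an odd variant.

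With as few passages as possible, resuspend late-log cells densely in fresh medium with 20% glycerol, adding cysteine for bifidobacteria. Freeze at least five vials each as master and working stocks, split between two freezers. Test one after a week before discarding any originals.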